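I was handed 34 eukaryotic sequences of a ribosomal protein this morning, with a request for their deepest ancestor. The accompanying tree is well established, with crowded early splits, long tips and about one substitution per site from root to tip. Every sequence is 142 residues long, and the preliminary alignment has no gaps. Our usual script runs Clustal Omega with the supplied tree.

Should I worry about supplying that tree? I recall that, at least in simulations, a correct guide tree can spoil Clustal Omega and PAGAN roots when families are divergent, star-like and rich in indels. I would then prefer MAFFT L-INS-i.

But these proteins line up end to end without a gap. There are no competing gap placements to scatter homologous residues into extra columns, so aligners should agree. I will run our usual script, perform marginal reconstruction on the established tree, and report site probabilities to show the uncertainty from substitutions.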